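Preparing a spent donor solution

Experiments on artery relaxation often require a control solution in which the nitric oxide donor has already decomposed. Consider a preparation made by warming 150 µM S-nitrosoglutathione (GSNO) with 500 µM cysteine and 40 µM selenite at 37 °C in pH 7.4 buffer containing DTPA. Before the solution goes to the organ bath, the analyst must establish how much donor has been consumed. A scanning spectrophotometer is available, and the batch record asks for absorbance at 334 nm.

Consumption must be judged while the solution is reacting. When thiol is present with about 10 µM selenite or more, absorbance can pass through two phases. It first drops as GSNO decomposes, typically within about five minutes with cysteine. It then rises to a constant level as secondary products form. Their identity is uncertain, and correction at 500 nm does not eliminate their contribution. A fully spent batch read at the end of incubation can thus appear to retain a large share of its donor.

The following procedure avoids that error.

1. Obtain a starting spectrum of GSNO. Add selenite, then cysteine, and scan from 250 to 600 nm every 30 seconds for approximately 30 minutes.
2. Calculate A = A334 − A500 for every scan and identify the smallest value, A_min. An increase in uncorrected absorbance around 480 nm marks the arrival of secondary products.
3. Enter (A_start − A_min)/A_start and the time of the minimum in the batch record. Where a second phase occurs, this fraction is a lower bound, since the phases need not be separate. Confirm from the spectra that the band at 334 nm is gone.
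4. Fit the first phase alone to A(t) = c + a·exp(−bt), and compare preparations by their half-times, ln(2)/b.
5. Repeat with a few micromolar selenite, which acts more slowly but makes the extent easier to see.

Supporting measurements guard against misinterpretation. A mixture lacking selenite should lose little GSNO. One lacking GSNO demonstrates product absorbance, but cannot be assumed to reproduce it quantitatively. The Griess assay confirms release, though nitrite recovery of only about 70% is compatible with complete decomposition.

These timings apply to buffered solutions and vary with the thiol and its ratio to selenite. Any changed recipe therefore needs its own time course. A single final reading is adequate only after that time course has shown that products do not interfere.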